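How much is left when something is supposedly eliminated? In yeast, the protein securin both readies and restrains the enzyme that separates chromosomes. Deleting its gene delays separation, yet triggering the protein's destruction can hasten it, probably because the surviving fraction is enough to ready the enzyme but too little to restrain it.

Likewise, a plant hormone receptor redesigned to recognise a different chemical can still answer to high doses of the hormone, probably through lingering affinity. Two supposedly independent switches then interfere. Each intervention probably leaves a remnant that changes the result.

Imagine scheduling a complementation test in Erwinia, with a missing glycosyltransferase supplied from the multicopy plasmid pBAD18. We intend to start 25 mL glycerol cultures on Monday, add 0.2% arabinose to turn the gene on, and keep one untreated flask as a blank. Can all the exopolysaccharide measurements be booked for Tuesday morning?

That blank is another presumed zero. Like leftover securin, a trickle of enzyme may do the job, and numerous plasmids can magnify it as a high hormone dose magnifies weak binding. The blank would read high, making a correct gene look useless.

Induction brings a separate, unexplained problem, known from one gene: it can cut polysaccharide to mutant levels and delay growth by roughly ten hours, while uninduced cells are fully rescued.

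So book harvests by growth phase. Replicate the uninduced culture as a primary test, and run mutant and wild type, each with gene or empty vector, at both doses. If inducing the gene impairs the wild type, failed rescue at that dose says nothing against it.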